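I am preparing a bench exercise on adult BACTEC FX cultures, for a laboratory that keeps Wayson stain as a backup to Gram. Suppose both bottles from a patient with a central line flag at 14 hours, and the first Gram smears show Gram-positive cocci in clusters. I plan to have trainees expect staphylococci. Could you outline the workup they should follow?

Staphylococci are the right expectation. Candida albicans moves to the front when a flagged adult BACTEC culture grows after both Gram and Wayson smears have shown nothing. Your trainees will have seen clustered cocci on the first slide, so the mix of organisms that stains miss does not apply.

Have them telephone the Gram result promptly, subculture both bottles and run the usual identification to distinguish Staphylococcus aureus from coagulase-negative species, followed by susceptibility testing. Skip the Wayson stain and proceed with the routine staphylococcal workup.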